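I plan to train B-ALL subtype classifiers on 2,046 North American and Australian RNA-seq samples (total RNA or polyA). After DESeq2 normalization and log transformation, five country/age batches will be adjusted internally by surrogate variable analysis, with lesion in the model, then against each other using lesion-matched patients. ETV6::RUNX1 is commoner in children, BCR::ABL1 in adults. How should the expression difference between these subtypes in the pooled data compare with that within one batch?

Batch correction estimates unwanted variation and subtracts it, so what survives depends on how that variation is estimated. Surrogate variable analysis with lesion in the model looks for structure beyond that explained by lesion, and the lesion effect is retained when the surrogate variables are removed. Aligning batches through lesion-matched patients then estimates the offset between cohorts by comparing like with like.

The uneven subtype frequencies do raise the question of whether real signal could be subtracted along with batch. That would happen if you simply centred each batch on its overall mean. A paediatric mean contains more ETV6::RUNX1 signal and an adult mean more BCR::ABL1 signal, so forcing them together would shrink the subtype difference. Your offsets, however, come from patients with the same lesion, so subtype composition cancels out of them. A shift applied to everyone in a batch also leaves the differences within that batch unchanged.

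For the protection to fail, lesion and batch would have to be almost completely confounded, leaving too few shared cases to connect the cohorts. ETV6::RUNX1 is rare in adults, but it need not provide that connection itself. BCR::ABL1 occurs in children, and other lesions, such as KMT2A rearrangements and TCF3::PBX1, span both age groups. With 2,046 samples in five batches, there should be ample overlap. Average differences between total RNA and polyA libraries are absorbed by the same adjustments.

The ETV6::RUNX1 versus BCR::ABL1 difference in the pooled data should therefore have the same direction and about the same size as within a batch containing reasonable numbers of both. Plotted against each other, the log fold changes of the distinguishing genes should lie near the identity line, with more scatter for batches in which one subtype is scarce. The pooled estimate will generally be the more precise one.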